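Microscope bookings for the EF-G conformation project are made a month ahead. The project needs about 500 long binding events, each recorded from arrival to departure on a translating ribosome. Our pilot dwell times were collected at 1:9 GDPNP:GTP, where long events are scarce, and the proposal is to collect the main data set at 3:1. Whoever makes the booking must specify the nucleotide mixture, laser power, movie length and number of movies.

Base the booking on complete long events per movie, counted at several ratios. EF-G appears to end a stall by exchanging GDPNP for GTP in place, so extra analog lengthens events, and the pilot settings may lose their endings.

1. Estimate durations with τ ≈ τ0(1 + R), where R is GDPNP:GTP and τ0 is set from the pilot. This predicts stalls between three and four times longer at 3:1. Allow a twofold margin, because the formula is unvalidated.
2. Aim for a bleaching lifetime near ten times the longest τ, so that about nine events in ten escape bleaching.
3. Record for several minutes, because one stall in twenty exceeds 3τ.
4. Test 1:9, 1:1 and 3:1 at equal total nucleotide, plus GTP alone, to isolate the ratio's effect.
5. Fit the slow lifetime and fraction anew for each mixture, censoring truncated events. A shared lifetime would hide any lengthening.
6. Divide 500 by the best yield per movie to size the booking. The richest mixture may lose, since longer stalls and bleaching offset its higher stall fraction.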